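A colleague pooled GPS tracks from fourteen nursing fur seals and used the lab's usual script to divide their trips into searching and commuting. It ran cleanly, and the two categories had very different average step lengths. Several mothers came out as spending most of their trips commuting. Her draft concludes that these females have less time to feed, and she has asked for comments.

That conclusion is premature, because those mothers may search over wider areas. With only one search state, a pooled hidden Markov model can count broad searching as commuting, by very different amounts in different animals. A clean fit does not exclude this. She should fit a second pooled model containing focused search, broad search and transit, then map both classifications. If the added state coherently captures winding stretches and leaves transit fast and straight, she should keep it and sum both search states for each mother. Her claim needs the differences to persist in those totals.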